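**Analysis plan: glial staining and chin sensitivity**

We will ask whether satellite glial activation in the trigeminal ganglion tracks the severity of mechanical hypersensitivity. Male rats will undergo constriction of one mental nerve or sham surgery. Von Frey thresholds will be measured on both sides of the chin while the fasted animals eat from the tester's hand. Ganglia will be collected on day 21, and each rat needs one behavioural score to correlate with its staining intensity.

The score will not be a side ratio. In fasted, hand-fed male Sprague–Dawley rats, constriction leaves the injured side's threshold stable and roughly doubles the uninjured side's by three weeks, so a ratio would tie staining to change on the wrong side. Filaments will reach 40 g, because chin thresholds lie near or above 15 g. Each side will be compared with the mean of its three preoperative baselines and with shams. We will correlate staining with the injured side's change from baseline, calling that change hypersensitivity only if it is a fall relative to shams.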